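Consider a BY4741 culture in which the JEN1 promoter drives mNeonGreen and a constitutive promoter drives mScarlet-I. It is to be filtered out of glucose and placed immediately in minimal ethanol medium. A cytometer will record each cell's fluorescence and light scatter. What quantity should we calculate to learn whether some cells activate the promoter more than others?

Let a be a cell's accumulated promoter response and c its general expression capacity. Ignoring constants, green is G = ac and red is R = c, so in glucose G/R = a.

After this transfer, even constitutive mNeonGreen dims by differing amounts among cells, while mScarlet-I keeps its signal. We must add a cell-specific factor q:

G = qac, so G/R = qa.

Variation in q now looks like variation in a. Exchanging the colours gives R/G = a/q, which is no better. The factor may reflect quenching in the cells that acidify, but the algebra holds for any cause.

To eliminate q, let JEN1 drive mScarlet-I and remove the red reference, giving R = ac. Size tracks c, and forward-scatter height measures size, so:

**red height / FSC-H ∝ a, approximately.**

This quantity is in practical use, without having been scored for accuracy against G/R. It requires constitutive red to keep following size, so confirm that in shifted control cells. Then validate the rebuilt reporter with a known inducer and calculate red height/FSC-H for every single cell.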